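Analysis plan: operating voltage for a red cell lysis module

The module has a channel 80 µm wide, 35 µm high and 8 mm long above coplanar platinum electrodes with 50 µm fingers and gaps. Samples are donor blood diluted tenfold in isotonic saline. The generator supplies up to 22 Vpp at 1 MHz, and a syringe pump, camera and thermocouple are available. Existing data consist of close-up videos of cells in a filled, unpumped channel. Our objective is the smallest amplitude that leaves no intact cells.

The primary outcome will be the lowest voltage that clears the outlet during continuous flow, determined separately at each speed. The existing videos will not enter this estimate. Without flow, negative dielectrophoresis holds cells in the weak field over the electrode centres, so their survival can inflate the threshold or hide it altogether. Moving cells must cross the strong field at successive edges.

1. We will calculate mean speed as u = Q/(width × height), where Q is flow rate, and transit time as length/u. Rates of 15, 30, 60 and 120 µL/hr give about 1.5, 3, 6 and 12 mm/s. The slowest transit takes roughly 5 seconds.
2. Each run will begin with at least 10 seconds of unpowered pumping, until flow is steady and intact cells are exiting.
3. With pumping maintained, we will apply 22 Vpp and record the inlet and outlet. Scoring will start after several transit times, since cells near the walls travel slowly.
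4. Lysis will be scored as complete if cells continue entering while no moving cells or streaks leave. Cells previously stuck to walls will be ignored. Accumulation over the electrodes will disqualify a run, because trapping also empties the outlet.
5. We will cut the power, require cells to reappear, and allow cooling.
6. We will repeat in 1 V decrements until survivors exit, then move to the next speed. If 22 Vpp fails, that speed will be reported as having no threshold within range.

Outlet temperature will be logged throughout. Heat alone ruptures red cells near 55 °C, which a chip can reach within a minute, so runs will be brief and any approaching 50 °C will be excluded.

Video can miss rare survivors, so effluent counts will verify each threshold. We will report voltage against speed together with the geometry, without assuming that the curve transfers to other designs.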